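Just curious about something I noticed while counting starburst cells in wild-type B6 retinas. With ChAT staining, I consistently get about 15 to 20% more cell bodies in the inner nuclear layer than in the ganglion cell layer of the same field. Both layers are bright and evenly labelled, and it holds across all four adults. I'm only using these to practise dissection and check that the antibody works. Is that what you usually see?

Yes, that's the usual pattern. In B6 mice, the OFF starburst cells in the inner nuclear layer generally outnumber the displaced ON cells in the ganglion cell layer, and an excess of 15 to 20% is unremarkable. The two populations form separate mosaics, so their numbers needn't match. With bright, even labelling in both layers across four animals, your antibody and dissections are doing their job, and you can carry on.

When you move to real comparisons, count the layers separately and sample at matched distances from the optic nerve head, since density varies across the retina.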